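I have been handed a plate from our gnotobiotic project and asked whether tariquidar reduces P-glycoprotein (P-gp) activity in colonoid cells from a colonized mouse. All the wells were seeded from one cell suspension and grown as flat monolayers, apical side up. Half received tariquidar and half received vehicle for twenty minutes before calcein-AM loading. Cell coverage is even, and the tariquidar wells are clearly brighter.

Before I call brighter cells weaker pumpers, I should ask what else could change the signal. Calcein-AM only becomes fluorescent when esterases cleave it. Colonization can strongly induce intestinal carboxylesterases along with P-gp, so cells from a colonized animal might outshine germ-free cells despite having more pump. Apical-in colonoids would also export into their own lumen, keeping substrate in the image. In that sort of comparison, I could not even tell which group pumped more.

These wells, though, all came from one suspension. Whatever colonization did to the esterases, it did to both halves of the plate, and twenty minutes leaves little time for enzyme levels to diverge. The cells lie flat, so their pumps empty into the medium. The ordinary reading holds.

I will subtract the cell-free background, average the replicate wells, and divide the tariquidar signal by the vehicle signal. I will report that ratio with its well-to-well spread and conclude that tariquidar reduced P-gp efflux in this culture.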